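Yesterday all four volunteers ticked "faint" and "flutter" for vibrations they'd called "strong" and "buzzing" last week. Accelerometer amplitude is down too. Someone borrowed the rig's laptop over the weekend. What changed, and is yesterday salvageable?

My best bet is that the borrower changed the laptop's output level, assuming it drives the rig through audio. The lower accelerometer reading means the stimulus really changed. Compare yesterday's recordings with last week's, especially the dominant frequency, since "flutter" usually suggests something below about 50 Hz.

- If frequency is unchanged and amplitude is uniformly lower, check system volume, app volume, output device and amplifier gain.
- If the loss varies with frequency, turn off equalization and audio enhancements.
- If frequency has dropped, check the stimulus file, script parameters and sample rate against a backup.
- If the settings all match, reseat the cables and check the actuator mounting.

Take screenshots before changing anything, then confirm that a reference stimulus reproduces last week's amplitude and frequency.

Yesterday is salvageable as data on the stimuli actually delivered, provided the recordings show clean, stable waveforms. Label those trials by measured amplitude and frequency, and don't pool them with last week's as repeats or rescale the responses. If you need the original conditions, or have no usable recordings, rerun the four volunteers.

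From now on, start each session with that reference stimulus and have the script stop if amplitude is more than about 10% off.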